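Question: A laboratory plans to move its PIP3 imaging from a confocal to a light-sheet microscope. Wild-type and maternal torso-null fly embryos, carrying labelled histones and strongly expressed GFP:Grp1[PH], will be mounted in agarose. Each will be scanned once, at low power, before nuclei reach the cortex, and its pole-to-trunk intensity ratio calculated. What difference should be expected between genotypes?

Model answer: Photobleaching is an obvious thought, but one gentle scan makes it negligible. More important is that a stimulus is removed while its indicator remains in large supply. An indicator deprived of its usual ligand may accumulate for other reasons, so regional brightness need not fall.

Without Torso, this sensor remains at both poles and appears to spread, possibly through binding other phosphoinositides. New optics are unlikely to change that. Mutant ratios may thus equal or exceed wild-type ratios, falsely suggesting that Torso contributes no PIP3.

The informative comparison is membrane against cytoplasm within each pole bud. The laboratory should check that the light sheet resolves bud rims, and otherwise use a 60× oil objective with embryos posterior end down. It should image every 30 seconds, align on cycle 10 metaphase, and plot embryo averages over the preceding 300 seconds. The test belongs at metaphase, when mutants should be lower, since the genotypes may be indistinguishable 150 seconds earlier.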